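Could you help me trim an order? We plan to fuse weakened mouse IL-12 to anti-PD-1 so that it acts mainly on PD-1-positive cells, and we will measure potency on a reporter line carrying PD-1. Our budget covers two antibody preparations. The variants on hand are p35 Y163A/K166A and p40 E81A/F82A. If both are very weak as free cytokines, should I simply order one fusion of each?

Spend both preparations on p40 E81A/F82A, one fused to anti-PD-1 and one to an irrelevant antibody in the same format. Low potency doesn't tell you which variant the antibody will revive. On PD-1-positive reporters, this p40 mutant, which binds cells poorly, becomes far more potent with targeting. Your p35 mutant still binds cells, despite poor binding to isolated IL-12Rβ2, and gains essentially nothing.

Titrate the two preparations together, reaching doses that signal, and read the potency gap as the benefit of targeting. When more money arrives, try first any variants that bind intact cells weakly yet can still signal.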